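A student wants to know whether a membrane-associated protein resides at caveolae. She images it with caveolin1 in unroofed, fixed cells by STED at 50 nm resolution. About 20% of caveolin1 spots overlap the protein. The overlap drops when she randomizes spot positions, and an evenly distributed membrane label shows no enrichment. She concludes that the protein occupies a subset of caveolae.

**1. What other explanation survives her controls?**

The protein may sit on clathrin-coated structures, which often adjoin caveolae. Signal from a clathrin rim blurs into the caveola next door and can give the same modest overlap as a real partner. Randomization erases this adjacency, and a uniform label does not concentrate at clathrin, so both controls pass either way.

**2. What should she measure next?**

She should label the protein, caveolin1, and clathrin together. For each caveola, she records its distance from the nearest clathrin edge and whether above-background protein signal lies within about 75 nm of its center. She then calculates the positive fraction separately for near and far caveolae. The dividing distance, initially 100–150 nm, has not been validated and should be varied. Parallel samples with cavin1 and dynamin2 supply caveolar and clathrin-associated references.

**3. Which outcome would support her conclusion?**

The signal should follow caveolae, persist far from clathrin, and exceed both chance and dynamin2. Overlap confined to clathrin's neighbors leaves her claim unproven, and correlative platinum replica electron microscopy can resolve it.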